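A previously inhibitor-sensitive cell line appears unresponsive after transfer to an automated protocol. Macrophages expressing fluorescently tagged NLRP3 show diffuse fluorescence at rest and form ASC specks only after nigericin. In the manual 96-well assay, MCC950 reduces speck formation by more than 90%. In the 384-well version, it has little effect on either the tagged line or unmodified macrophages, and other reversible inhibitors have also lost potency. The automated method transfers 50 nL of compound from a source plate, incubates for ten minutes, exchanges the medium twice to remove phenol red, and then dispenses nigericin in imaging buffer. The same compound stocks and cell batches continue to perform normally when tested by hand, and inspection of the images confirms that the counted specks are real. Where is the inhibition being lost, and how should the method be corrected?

The inhibition is almost certainly being lost at the two medium exchanges. MCC950 binds reversibly, so it washes out, and nigericin then arrives in drug-free buffer. That explains why both cell types and the other reversible inhibitors are affected.

Move the exchanges ahead of compound addition. Wash into imaging buffer, transfer the compound, incubate for 30 minutes or your manual interval, and add nigericin as a small concentrated volume, such as 5 µL of 10× into 45 µL. If the order is fixed, include compound in the washes and nigericin buffer, or use phenol red-free medium throughout and omit the washes.

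To confirm, run MCC950 from 1 nM to 10 µM with the current and corrected sequences, and add the two washes to a manual assay. Losing inhibition by hand would establish the cause.

If potency only partly recovers, compare ten and 30 minutes of preincubation, then check delivery with a fluorescent dye. Transferring 50 nL into 50 µL is a 1,000-fold dilution, so 10 µM requires a 10 mM source. Retest any compounds scored inactive with the old method.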